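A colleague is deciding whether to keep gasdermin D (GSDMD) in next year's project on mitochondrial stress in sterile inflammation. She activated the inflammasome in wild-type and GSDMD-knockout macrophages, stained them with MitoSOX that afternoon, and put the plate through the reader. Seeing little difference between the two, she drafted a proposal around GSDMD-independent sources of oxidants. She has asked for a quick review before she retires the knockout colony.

Keep the colony for now. Wild-type cells burst and drop out of the reading while knockouts remain, so losing half would conceal a doubled signal per cell. Repeat the assay with and without 5 mM glycine, present from an hour before stimulation through staining, washing and reading. Glycine prevents rupture while leaving GSDMD pores active. Before staining, confirm that it lowers wild-type lactate dehydrogenase release to about the knockout level. If wild type then reads higher, GSDMD belongs in the proposal. A tie argues against a large role only once lysis is matched.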